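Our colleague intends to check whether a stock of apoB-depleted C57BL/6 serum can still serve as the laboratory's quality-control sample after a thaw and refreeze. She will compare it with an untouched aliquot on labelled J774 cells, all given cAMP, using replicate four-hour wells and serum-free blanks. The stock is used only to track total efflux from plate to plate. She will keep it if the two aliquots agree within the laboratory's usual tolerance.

The plan is sound. Using only cAMP-treated cells becomes a problem when the result is attributed to ABCA1, because roughly four fifths or more of efflux to this serum occurs without induction. A claim of that kind calls for untreated wells and the difference between conditions. Her stock, however, serves only to track total efflux, and she is testing exactly that quantity under the conditions in which it is used. She should compare the blank-corrected totals as proposed, keep the stock if they agree within tolerance, and replace it if they do not.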